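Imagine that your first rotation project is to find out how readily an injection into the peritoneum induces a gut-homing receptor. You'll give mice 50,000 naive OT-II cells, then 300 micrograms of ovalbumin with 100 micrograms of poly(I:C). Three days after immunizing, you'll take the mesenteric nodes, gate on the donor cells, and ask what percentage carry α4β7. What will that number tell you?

You'll be tempted to say that it tells you what the immunization does. But you influenced that number when you chose how many cells to inject. Fifty thousand may sound modest, yet, like two hundred thousand, it gives a higher α4β7+ fraction in those nodes on day three than five thousand does. We don't know why.

Now, someone may assure you that cell dose makes no difference on day five. They're right about day five. By then the fractions have come together, which is exactly why that day can't vouch for yours.

So build in a second group from the start. Give those mice five thousand cells, immunize them in just the same way, and take their nodes on day three alongside the others. Work out the α4β7+ percentage of donor cells in each mouse, average within each group, and subtract the low-dose average from the high-dose average. When you present your rotation, put that difference on the slide, with its confidence interval and both transfer sizes.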